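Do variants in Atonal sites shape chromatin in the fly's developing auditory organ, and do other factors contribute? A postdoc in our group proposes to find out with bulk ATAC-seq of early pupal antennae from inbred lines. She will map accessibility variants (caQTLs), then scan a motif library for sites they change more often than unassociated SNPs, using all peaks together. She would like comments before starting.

I would not dismiss Atonal or any other factor on that scan alone. In the eye-antennal disc, tests confined to each cell population's characteristic regions detect motifs that the combined scan does not. Whether pupal antennae behave likewise is an open question, but their mixture of cells makes it worth checking.

Alongside her scan, she should define region sets from a separate single-cell ATAC atlas of that stage. Within each, Fisher's exact test should compare how often caQTLs and controls move a Cluster-Buster score by more than 3 either way. The controls must belong to that same set, since any natural abundance of Atonal sites in auditory regions could otherwise mimic enrichment. She should correct over all motifs and sets and group related motifs.

With one caQTL per peak and a common cutoff and control pool, she can compare the families gained against about 100 shuffles of peaks and their SNPs, roughly preserving set sizes and caQTL counts. I advise running both analyses and pursuing the additional candidates only if the true sets clearly gain more.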